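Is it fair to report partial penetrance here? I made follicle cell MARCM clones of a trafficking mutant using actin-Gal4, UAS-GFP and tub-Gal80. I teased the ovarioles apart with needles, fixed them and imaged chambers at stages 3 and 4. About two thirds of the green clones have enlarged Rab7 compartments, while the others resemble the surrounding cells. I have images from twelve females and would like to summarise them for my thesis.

Yes. Count the green clones as mutant and report the penetrance you see.

With this driver, the reason to hesitate would be chambers at stage 6 or later. There, GFP can appear in cells that still carry Gal80, probably because actin-Gal4 becomes too strong to repress, and those cells can make a uniform defect look partial. Your chambers are at stages 3 and 4, before that problem arises, so you have no need to remake the clones with another marker or correct your counts.

Define an enlarged compartment by one consistent rule, and compare each clone with unlabelled cells in the same chamber. Calculate the affected fraction for each female, then give the overall estimate with an interval that reflects variation among females. State the stages, the number of clones and the time since induction.

The unaffected clones can reasonably be discussed in biological terms, such as lingering wild-type protein or a partial requirement for the gene. Your present counts do not distinguish those possibilities, but they do support describing the phenotype as partially penetrant under these conditions.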